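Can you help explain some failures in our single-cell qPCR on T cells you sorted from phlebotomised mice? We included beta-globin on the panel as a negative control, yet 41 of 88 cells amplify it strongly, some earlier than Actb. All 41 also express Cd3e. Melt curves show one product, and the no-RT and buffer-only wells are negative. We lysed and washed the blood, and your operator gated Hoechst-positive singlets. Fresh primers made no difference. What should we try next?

My best bet is that reticulocytes are landing in the wells with your T cells. Red cell carryover can affect a large minority of wells even after thorough lysis and washing. Bleeding boosts reticulocyte numbers, they survive lysis relatively well, and they are packed with globin mRNA. Having no nucleus, one stuck to a T cell can pass as a Hoechst-positive singlet, while free ones below the trigger threshold can share its droplet unnoticed.

Next time, add Ter119 and exclude positive events, checking on a pilot plate that globin falls. Ask us to lower the scatter threshold so red cells register, tighten the singlet gates and run a dilute sample slowly in single-cell mode. Including 2 mM EDTA reduces sticking.

The other candidate is free RNA from lysed cells, although that should give weaker signal across most wells. Your buffer-only wells wouldn't detect it if they never received sample fluid. Two extra washes should reduce it.

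To distinguish them, plot the globin Ct values, since distinct tiers favour co-sorted cells. Test leftover cDNA for Alas2 and Slc4a1, which should track with strong globin if whole reticulocytes are present. Also sort some events onto a slide using the old gates to look for Ter119-positive passengers, and assay cell-free supernatant diluted to one droplet's worth.

If globin persists, deplete with anti-Ter119 beads before sorting. The 41 wells probably remain usable for T cell-specific genes, so keep them, include globin level as a covariate and check that your results hold in the globin-free wells. Avoid normalising to Actb, which reticulocytes also contribute.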